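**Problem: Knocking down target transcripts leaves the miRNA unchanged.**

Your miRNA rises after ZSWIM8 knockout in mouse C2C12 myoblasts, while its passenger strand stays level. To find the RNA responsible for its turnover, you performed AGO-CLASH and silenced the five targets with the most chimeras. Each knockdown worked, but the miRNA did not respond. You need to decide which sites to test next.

**Likely cause.** You probably selected ordinary targets. High counts come from expression, binding and efficient ligation, whereas degradation usually depends on extensive 3′ pairing that alters AGO's conformation.

**Remedy.** Rebuild the shortlist, admitting sites with few chimeras.

1. Extend each peak about 10 nucleotides upstream and predict its duplex.
2. Retain UTR and noncoding RNA sites with a perfect seed match, no more than seven consecutive mismatches after it, and at least six consecutive pairs within the miRNA's last 13 nucleotides.
3. Require positive vertebrate phyloP scores for both paired segments.
4. Run RNAhybrid with only the miRNA's 3′ region, and put the most negative energy first.

**Verification.** Results differ between laboratories, so check that known triggers rank highly. Screen about three expressed candidates by CRISPR interference, requiring two guides to raise the miRNA but not its passenger strand. Confirm hits by deleting the endogenous site, with and without ZSWIM8.

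**If nothing validates.** Most candidates will fail. Consider redundant triggers, incomplete knockdown and tissue differences before loosening the filters, which exclude unconserved and weakly paired triggers.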